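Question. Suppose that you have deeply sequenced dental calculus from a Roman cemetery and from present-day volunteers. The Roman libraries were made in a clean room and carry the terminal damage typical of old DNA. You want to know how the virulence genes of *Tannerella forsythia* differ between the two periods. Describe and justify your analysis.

Model answer. Modern contamination is the usual fear, but the damage supports an ancient origin for the Roman DNA. The harder problem is that each group consists of whatever is recovered from a mixture. If the groups favour different members of it, their contrast leans toward those members' traits. In mosaic fly wings, slow-growing cells occupy more tissue in females, for reasons unknown, so an unsexed batch rich in females can imitate a successful rescue.

Here species take the place of sexes, and an uneven mix could imitate evolution. Specifically, ancient calculus often holds *Candidatus* Tannerella abscondita, a sister species whose reads map to *T. forsythia* but which lacks prtH and forsylisin. Pooling would wrongly suggest that these were acquired after Roman times.

Identity must therefore come first. Assemble each sample separately, retain genomes with at least 50% completeness and under 10% contamination, and cluster them with genus-wide genomes at 95% average nucleotide identity. Confirm the clusters by phylogeny, and only then select references. Compare periods within each species, verifying absent genes against the reads.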